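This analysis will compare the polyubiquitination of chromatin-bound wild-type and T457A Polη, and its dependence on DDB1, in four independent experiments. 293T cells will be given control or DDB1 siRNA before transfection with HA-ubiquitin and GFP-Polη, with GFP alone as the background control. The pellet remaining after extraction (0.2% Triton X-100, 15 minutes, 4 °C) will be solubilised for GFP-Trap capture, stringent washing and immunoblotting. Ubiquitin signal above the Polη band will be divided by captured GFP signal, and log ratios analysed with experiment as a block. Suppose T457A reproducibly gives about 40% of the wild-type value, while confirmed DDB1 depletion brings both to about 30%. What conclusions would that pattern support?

Triton extraction removes soluble Polη, and stringent washing of the GFP-Trap removes associated proteins. Dividing the HA smear by captured GFP therefore estimates ubiquitin carried per unit of chromatin-bound Polη at harvest, allowing for differences in expression and recovery.

That level reflects ubiquitin addition, deubiquitination and removal of modified protein by p97. Could unequal removal make the difference spurious? Faster extraction of ubiquitinated T457A could contribute to a lower ratio, but the mutant remaining on chromatin would still truly carry less ubiquitin, which is the quantity being compared. Removal would matter for a claim about ligase rates, and this comparison does not require one.

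The pattern will therefore be read as showing that T457A lowers polyubiquitination of chromatin-bound Polη by about 60%, and that most of the wild-type signal depends on DDB1. Depletion takes wild type from 100 to 30, but the mutant only from 40 to 30, roughly 3.3-fold against 1.3-fold. This difference will be tested as the variant-by-siRNA interaction on the blocked log ratios and reported with its confidence interval.

With the shared 30% above the GFP-only background, the residual signal may reflect other ligases or remaining DDB1. The convergence supports the conclusion that T457 is needed for most of the DDB1-dependent polyubiquitination found on chromatin-bound Polη, consistent with the residue and a CRL4 ligase acting in the same pathway.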